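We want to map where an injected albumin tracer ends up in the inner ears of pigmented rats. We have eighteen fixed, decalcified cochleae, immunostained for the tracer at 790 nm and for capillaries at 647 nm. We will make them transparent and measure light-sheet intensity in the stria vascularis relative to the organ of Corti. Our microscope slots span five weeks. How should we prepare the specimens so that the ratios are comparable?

Start with what the camera records. Let S and C be specific signal in the stria and organ of Corti, and B their shared background. With stable dyes, subtracting B should give S/C on any day, which suggests clearing everything at once.

However, mouse stria stored in dibenzyl ether (DBE) acquires its own fluorescence, A(t), after one to two weeks. It appears at 647 and especially 790 nm, keeps growing, and can exceed S. Thus:

Measured ratio = (S + B + A(t) − B)/(C + B − B) = S/C + A(t)/C.

Neighbouring tissue lacks A, so subtraction leaves it behind. Random imaging order merely distributes it. Dye stability does not constrain it. You must keep A small, either by imaging within a week of entering DBE or by clearing in ethyl cinnamate (ECi), where signal and background hold for several weeks. The procedure follows.

1. Choose ECi if your target is detectable through the extra pigment it leaves. Otherwise, start one DBE batch three days before each slot.
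2. Keep uncleared specimens dark at 4 °C in PBS with azide, a sensible but untested hold.
3. Never rock or shake, since the organ of Corti can rupture. Trim excess bone and vessels, and embed in 1% low-melt agarose with the modiolus perpendicular to the optical path.
4. Dehydrate for an hour each in 20, 40, 60, 80 and 100% ethanol, inverting occasionally, then overnight in fresh 100%.
5. For ECi, transfer directly, leave at least overnight, and store dark at room temperature.
6. For DBE, use 2:1 dichloromethane:ethanol for three hours, pure dichloromethane twice for 15 minutes, and DBE for about a day. Equilibrate for at least an hour if imaging in ECi.
7. Process controls without primary antibody alongside. Here S is zero, so plotting each region and channel against storage time exposes A(t).

The timings are qualitative and come from one pigmented mouse strain. For rats, and for five weeks in ECi, let your controls set the limit.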